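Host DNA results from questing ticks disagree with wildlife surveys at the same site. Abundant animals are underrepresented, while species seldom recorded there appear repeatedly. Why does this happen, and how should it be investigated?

Most often, the two methods disagree because they measure different things. Questing ticks represent hosts that fed them successfully, often the previous year. Abundant animals may encounter few ticks or groom them off, while a few heavily infested ones feed many. Surveys also miss shrews, birds and arboreal or transient animals. Compare nymphs with surveys from the season when they fed as larvae, allowing for tick burdens. For adults of three-host ticks, use both earlier feeding seasons, since larval host DNA can survive two molts and even a lone detection could be either meal. How often this happens is uncertain, so check whether the mismatch remains in nymphs alone.

Assay bias comes next. Primer mismatches and degraded DNA can hide common hosts, especially when many ticks yield nothing. Test local host DNA in dilute mixtures, and move to shorter amplicons or host-specific qPCR if species drop out.

Repeated unexpected species can also be misassignments or contaminants. If the true host is missing from the database, its sequence may be assigned to a relative. Human, livestock or laboratory species, particularly when clustered by batch, suggest contamination and call for bleach-washed ticks, fresh reagents and more blanks.

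Start with the cheap checks by reviewing sequence matches and blanks, then retest 20 to 30 extracts with a second marker and confirm in newly collected ticks. If the pattern holds, target the unexpected hosts with cameras or suitable traps and count ticks on captured animals. If doubt remains, let engorged larvae from known hosts molt and test them months later to measure detection for each species.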